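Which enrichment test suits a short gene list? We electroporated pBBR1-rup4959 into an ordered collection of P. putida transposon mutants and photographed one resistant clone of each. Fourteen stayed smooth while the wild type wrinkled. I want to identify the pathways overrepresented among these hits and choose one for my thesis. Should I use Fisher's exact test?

Each of your hits rests on a single electroporated clone. Electroporation has been linked to rearrangements of pBBR1-rup4959 that were not seen with conjugation. Losing cyclase activity would give a smooth, still resistant colony wherever the transposon sits, and no enrichment test can correct that. Only one laboratory's qualitative observation supports the concern, so find out whether it affects your fourteen:

1. Compare each recovered plasmid with the starting DNA by digestion or complete sequencing.
2. Grow each hit without plasmid selection, and check sensitive isolates for plasmid loss by extraction.
3. Return the original construct through triparental filter mating with an E. coli donor and pRK600 helper, overnight on LB at 30°C. Select with the plasmid's antibiotic and 100 µg/mL nitrofurantoin. Include wild type and empty vector.
4. Classify at least 50 streaked exconjugants per mutant under a stereomicroscope after two days at 30°C.

Drop mutants that now wrinkle uniformly, follow each type where they split, and complement those that remain smooth. Then apply Fisher's test, using the screened genes as background and correcting for multiple testing.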